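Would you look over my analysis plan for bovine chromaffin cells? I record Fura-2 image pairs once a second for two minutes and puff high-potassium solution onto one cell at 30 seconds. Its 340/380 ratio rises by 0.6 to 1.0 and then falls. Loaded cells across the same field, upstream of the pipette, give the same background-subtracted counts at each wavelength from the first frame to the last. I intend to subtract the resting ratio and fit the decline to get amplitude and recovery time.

A Fura-2 ratio drifts at constant calcium when its two signals fade at different rates. Where that happens, the resting trend has to be fitted and divided out before responses are measured. Your upstream cells, however, receive the same illumination and lose no signal at either wavelength throughout the recording. There is no fading to correct, and extrapolating a fitted trend would only add uncertainty. Go ahead with your plan.

Form the ratio from aligned images after subtracting background. For each stimulated cell, average the values from the first 30 seconds, omit any lying beyond two standard deviations, and subtract the resulting mean from the trace. Take the maximum as the amplitude A, and call its time tp.

Fit the decline with A·exp[−(t − tp)/τ]. The recovery time is τ, and A/τ gives the initial rate of fall in ratio units per second. Plot the residuals to judge the fit. If a cell levels off above its starting ratio, include a constant to describe that lingering calcium.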